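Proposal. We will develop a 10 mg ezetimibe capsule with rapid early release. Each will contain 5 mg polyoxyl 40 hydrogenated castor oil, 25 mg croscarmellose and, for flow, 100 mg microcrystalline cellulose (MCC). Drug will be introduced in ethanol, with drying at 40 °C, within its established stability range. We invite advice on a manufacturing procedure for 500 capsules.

Review. Many readers would query heat damage, but your drying temperature is known to be tolerated. My attention goes to the ingredient whose job begins only once the powder is dry. It is convenient to put everything in one bowl, yet anything there during evaporation may be built into the granules and influence how quickly they give up their load.

For you this means the MCC. Kneading it in wet could forfeit about half the ten-minute release, while high solubility and low crystallinity suggested success. More surfactant may recover nothing. The mechanism is unsettled, and experience across laboratories is mixed: drying with MCC can leave a product either slower or faster than a dry blend.

Please specify this starting procedure. Dissolve 5 g drug and 2.5 g surfactant in minimal ethanol and knead with 12.5 g croscarmellose alone. Dry for a day, collect the 0.3–0.85 mm fraction, and blend in ten parts dry MCC per part of drug, aiming for a Carr's index near 20% or below. Commit to it only after comparing early dissolution with a dry blend and with an identical formula dried with its MCC and cut to the same size.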